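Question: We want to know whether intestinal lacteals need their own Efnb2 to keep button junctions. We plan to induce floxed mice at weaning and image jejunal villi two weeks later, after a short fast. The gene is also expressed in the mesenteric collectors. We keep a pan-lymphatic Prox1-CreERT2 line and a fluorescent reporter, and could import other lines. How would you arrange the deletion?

Best answer: The gene you want to test at the entrance of a drainage system also works along its exit route. Remove it from both and you have two explanations for any defect at the entrance: those cells needed the gene, or they needed a working exit.

Lacteal lymph leaves through the mesenteric collectors, and full induction of your line would hit both. You could end up crediting Efnb2 with a job in lacteals that it only performs further along.

In juvenile ear skin, deleting Efnb2 in collectors is enough to disorganize buttons in untargeted capillaries within two weeks, with no further insult. Reduced flow is the probable reason. For your gene in the gut this remains a suspicion, but it means pan-lymphatic deletion cannot settle your question.

I would titrate tamoxifen down to obtain scattered mutant lacteal cells, or use a capillary-restricted driver if you can validate one. Map recombination at weaning, confirm gene loss in the cells you score, and verify that collector junctions, valves and tracer drainage stay normal. Don't assume unlabelled lacteal cells are healthy: take normal button length, spacing and orientation from tamoxifen-treated control littermates. Claim a local requirement only if mutant cells are abnormal while their collectors remain sound.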